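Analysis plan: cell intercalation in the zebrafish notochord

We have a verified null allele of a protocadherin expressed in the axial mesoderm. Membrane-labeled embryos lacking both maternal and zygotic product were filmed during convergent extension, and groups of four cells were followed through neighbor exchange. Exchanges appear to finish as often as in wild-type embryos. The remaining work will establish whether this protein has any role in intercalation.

The primary analysis will score mosaic embryos according to which cells lack the protein. Junctions compete, so loss from every cell may preserve a balance that loss from a few would upset. Filming more uniform mutants cannot test this.

1. We will transplant small numbers of labeled cells carrying the same allele into wild-type hosts, with wild-type transplants as controls.
2. For each quartet, we will record whether mutant cells are losing contact, gaining contact, or bordering the group, and whether one or both of each pair are mutant.
3. Once control exchanges have finished, we will score the outcome as old junction retained, four-way stall, completed, or missorted.
4. We will divide defective quartets by quartets scored within each class, since pooling could hide a sensitive position.
5. We will compare each class with entirely wild-type neighborhoods in the same hosts and with uniform mutants.

Defects concentrated in mixed groups will suggest sensitivity to neighbor differences, without proving that natural differences drive exchange. The precedent is limited to fly retina, so normal results across well-sampled classes are possible and would support a negative conclusion.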